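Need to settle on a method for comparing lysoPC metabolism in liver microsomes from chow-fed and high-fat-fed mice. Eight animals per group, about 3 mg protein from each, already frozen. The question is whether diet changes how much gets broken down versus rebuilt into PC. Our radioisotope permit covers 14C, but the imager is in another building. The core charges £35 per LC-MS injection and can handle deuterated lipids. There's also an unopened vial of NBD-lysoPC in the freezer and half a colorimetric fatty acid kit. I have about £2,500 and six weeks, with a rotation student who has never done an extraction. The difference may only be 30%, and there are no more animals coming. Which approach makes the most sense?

I would use acyl-labelled 14C-lysoPC with TLC. One lane gives you released fatty acid, PC and remaining substrate, and expressing each as a fraction of the lane total cancels much of a beginner's extraction variability. Repeats are also cheap, which matters for a 30% effect. Get a quote and delivery date now, and confirm that you can carry plates to the imager. Scraping and counting also works if a counter is closer.

Spend the first two weeks training the student and establishing linearity on spare or commercial liver microsomes. Start with 200 µl at pH 7.4 and 37°C, containing 50 µM lysoPC (about 50,000 dpm) and 25 to 50 µM oleoyl-CoA or arachidonoyl-CoA. Try 1 to 20 µg protein for 2 to 10 minutes, keeping conversion below about 15 to 20%. Include tubes without acyl-CoA to measure hydrolysis without that competition, which may need more protein or time, plus zero-time blanks. This much lysoPC far exceeds the membranes' own pool, so it compares enzyme capacities. Whether the excess favours hydrolysis in liver is uncertain, so check the product split at a few lower doses in the pilot.

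Extract by Bligh and Dyer and develop in chloroform/methanol/water (65:25:4), checking with standards that fatty acid runs clear of the front. Run each mouse in triplicate, blinded, with both diets in every batch. Aliquot the samples at first thaw, and you should have protein to spare. Make the ratio of PC to fatty acid your primary outcome, with the mouse as the replicate, since dilution by endogenous lysoPC largely cancels in that ratio. Eight per group gives reasonable power for a 30% difference if variation between animals is about 20% or less.

Deuterated lysoPC with LC-MS is the fallback if the label cannot arrive in time, and is better if you need PC species. However, 16 mice under two conditions cost £1,120 before standards, pilots or replicates. I would skip NBD-lysoPC because the fluorophore can alter the very partitioning you are measuring, and the kit because it cannot see PC formation. Any spare £560 could buy one injection per mouse to measure endogenous lysoPC.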